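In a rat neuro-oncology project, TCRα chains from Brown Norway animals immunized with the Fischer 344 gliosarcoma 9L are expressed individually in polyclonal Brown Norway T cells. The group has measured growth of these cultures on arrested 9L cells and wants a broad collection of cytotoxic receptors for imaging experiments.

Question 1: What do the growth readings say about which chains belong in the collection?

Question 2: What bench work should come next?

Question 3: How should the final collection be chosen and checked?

**Answer 1.** A T cell can destroy a target that never makes it proliferate measurably. Growth on 9L therefore nominates a chain, but its absence cannot exclude one. Be prepared for these readings to omit around half of the cytotoxic receptors. That is a tentative figure from mice, and rats may differ. Weak costimulation by tumor cells is one possible reason.

**Answer 2.** Screen against Fischer 344 splenocytes, which bear the tumor's MHC, alongside 9L. The following mouse conditions are a starting point.

Expose Fischer and control Brown Norway splenocytes to mitomycin C at 25 µg/mL for 45 minutes at 37°C, and wash three times. Seed 300,000 per round-bottom well. Expose 9L and a Brown Norway tumor to 50 µg/mL for 60 minutes, wash, and seed 50,000 per flat-bottom well. Add 100,000 responders to each well, and also plate responders by themselves. Grow triplicates in 200 µL for 72 hours, read with tetrazolium, and perform an independent repeat.

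Analyze the two assays separately by ANOVA with Tukey's correction. A positive must lie significantly above that chain's own backgrounds and above untransduced and vector-only cells facing the same allogeneic stimulator. Above all, carry forward positives from either assay. Demanding agreement would discard still more useful receptors.

**Answer 3.** Cytotoxicity determines membership, since a splenocyte response might concern an antigen absent from 9L. Mix two T cells per untreated fluorescent tumor cell, wait 24 hours, and stain with propidium iodide. Divide the dead fluorescent targets by the total fluorescent targets. Admit chains that kill significantly more 9L than control T cells do and leave the Brown Norway tumor unharmed.

Finally, list each chain's two growth results beside its killing result. Killers detected only by splenocytes show what 9L alone would have cost. Try some chains that failed both screens in the killing assay, or all of them if there are few.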